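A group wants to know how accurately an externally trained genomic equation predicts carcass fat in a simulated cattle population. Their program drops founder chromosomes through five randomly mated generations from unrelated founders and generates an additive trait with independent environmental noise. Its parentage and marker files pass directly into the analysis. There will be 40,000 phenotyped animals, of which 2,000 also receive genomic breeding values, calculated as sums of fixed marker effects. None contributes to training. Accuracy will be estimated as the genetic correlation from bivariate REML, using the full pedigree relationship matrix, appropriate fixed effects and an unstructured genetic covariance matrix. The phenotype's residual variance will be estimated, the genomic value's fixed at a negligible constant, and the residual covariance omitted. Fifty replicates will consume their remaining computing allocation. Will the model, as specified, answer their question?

Fixing the genomic value's residual variance near zero is the strongest assumption in this model, because it requires pedigree inheritance to account for all variation in that score. Here the score is a sum of allele counts multiplied by fixed effects, so it is itself a perfectly heritable additive trait. Each offspring receives the parental average plus a Mendelian sampling deviation, which is what the relationship matrix describes. Errors in the marker effects do not create an environmental residual. They are inherited with the markers and appropriately lower the genetic correlation.

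Wrong parents, genotyping mistakes or mismatched samples would break that argument, since the model would have to absorb them as genetic variation and could distort the correlation. In this simulation, the parentage and marker files pass directly into the analysis. Unrelated founders match the assumed base population, and random mating avoids changes in variance caused by selection. Realised relationships will scatter around their pedigree expectations, but that mainly costs precision.

Could the score share anything with the phenotype's residual? The trait is additive, its environmental noise is independent, and none of these animals contributed to training, so there is no route by which that noise could enter the equation. Omitting the residual covariance is correct. The unstructured genetic covariance matrix then leaves both variances and their covariance free, and the resulting correlation is that between the score and the true breeding value, which is the accuracy sought.

Recombination may weaken associations between markers and causal loci over five generations, so the estimate is best read as a summary for this pedigree. Having scores for only 2,000 animals limits precision, but REML accommodates the missing records, and the 40,000 phenotypes contribute through relatives. Fifty replicates will reduce the standard error of the mean to about a seventh of the spread between runs.

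The model's constraints follow from how the data are generated, so there are strong grounds to expect it to answer the question. The group should run the fifty replicates as specified.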